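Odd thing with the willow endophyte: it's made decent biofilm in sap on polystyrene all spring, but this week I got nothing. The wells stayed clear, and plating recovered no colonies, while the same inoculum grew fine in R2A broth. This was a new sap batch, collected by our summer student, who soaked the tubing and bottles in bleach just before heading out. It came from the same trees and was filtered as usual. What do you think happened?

Most likely, bleach left in the tubing or bottles got into the sap and killed your inoculum. Recovering no colonies points to killing, since merely nutrient-poor sap should still leave survivors, and the R2A culture shows the cells were healthy. Filtration wouldn't remove hypochlorite or the chloramines it forms with amino acids in sap.

Ask the student how the kit was rinsed, and test old and new sap with total chlorine strips, as free chlorine strips miss chloramines. A negative won't clear the batch, because the residue fades. The better test is to add about 10⁶ cells/mL to new sap, old sap and new sap pretreated with 0.1% sodium thiosulfate, then plate after two hours and overnight. Use buffer if you have no old sap. If thiosulfate restores survival, you have your answer.

Even then, I'd replace the batch, since bleach alters the nutrients too. Rinse the kit thoroughly, finish with sterile water, let it dry and discard the first sap through the line. Autoclaving whatever tolerates it avoids the problem altogether.

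If sap collected with bleach-free kit also kills, suspect a seasonal rise in the willows' phenolics or other defence compounds. Check its pH against earlier batches and use frozen spring sap if you have any.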